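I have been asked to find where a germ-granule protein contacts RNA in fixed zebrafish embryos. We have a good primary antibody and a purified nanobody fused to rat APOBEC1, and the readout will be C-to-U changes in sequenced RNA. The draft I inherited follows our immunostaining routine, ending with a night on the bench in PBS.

That last incubation would probably give me nothing, since this purified enzyme can fall silent at just 75 mM NaCl or at 25 °C. The inhibition is reversible, so I can exploit it. I will bind and wash in PBS on ice to prevent premature edits, rinse twice in cold buffer containing about 20 mM NaCl, and leave the embryos in that buffer overnight at 37 °C. Experience elsewhere is mixed, so first I will check our batch on a test RNA across 20–150 mM NaCl.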